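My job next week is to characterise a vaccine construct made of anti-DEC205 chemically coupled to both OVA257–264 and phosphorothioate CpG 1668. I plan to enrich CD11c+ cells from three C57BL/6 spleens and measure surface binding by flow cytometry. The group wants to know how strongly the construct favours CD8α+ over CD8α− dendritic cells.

Ordinarily I'd compare the construct with a bare isotype and credit the difference to DEC205, but that control lacks two things that bind cells. This peptide attaches even on ice, and CpG supplies another route. With CpG aboard, I should expect targeted and isotype constructs to stain both subsets nearly alike.

So I need an isotype bearing both cargoes, plus bare anti-DEC205 and a peptide-only pair, all used cold at 30 nM. Fifteen minutes before staining, separate tubes get unlabelled antibody at 100 µg/ml, free unmodified peptide at 15 µM, or non-stimulatory phosphorothioate oligonucleotide at 5 µM. I mustn't dismiss a route because its competitor fails, since single competitors block CpG conjugates partly at best.

Fusing whole ovalbumin to the antibody genetically would get rid of the peptide's contribution, though coupling CpG to that fusion would spoil selectivity again. I'll report the subset preference beside the matched isotype's, and propose the CpG-free fusion for selective binding. Because staining predicts priming poorly, I'll keep the present construct until we've compared it with its isotype in mice.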